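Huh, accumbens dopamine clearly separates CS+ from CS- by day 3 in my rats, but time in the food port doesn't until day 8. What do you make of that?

Most likely the rats know something about the cues by day 3, and port time is slower to show it. Cue-evoked dopamine can precede discriminated approach, and early on rats tend to check the port during both cues because checking costs so little. Much of the later separation can come from learning to withhold on CS- trials.

I'd plot the two cues separately against pre-cue baseline. If both rise early and CS- falls around day 8, that explains the port time curve. Then look at entry counts, latency, entry probability and the last few seconds before reward, which may separate sooner. Do this rat by rat, since the clearest measure differs between animals and can change with training. If the cues are lights or levers, check for sign-tracking too, since it competes with port time.

Some of the gap could also be statistical, as a cleaner signal reaches significance earlier. Compare each rat's normalized curves, for example the day each reaches half its final value, rather than the first significant days. Make sure the dopamine window excludes pellet delivery, and that the difference grows from the first trials and holds across cue assignments.

Report time, entries and latency together. For an accompanying summary curve, z-score each across all of a rat's trials and take that rat's first principal component, signed toward approach.

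If the lag survives within animals and across measures, it's a nice result, especially if earlier dopamine discrimination predicts earlier behavior. Showing that dopamine drives that learning would take a manipulation, such as inhibition during the cue.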